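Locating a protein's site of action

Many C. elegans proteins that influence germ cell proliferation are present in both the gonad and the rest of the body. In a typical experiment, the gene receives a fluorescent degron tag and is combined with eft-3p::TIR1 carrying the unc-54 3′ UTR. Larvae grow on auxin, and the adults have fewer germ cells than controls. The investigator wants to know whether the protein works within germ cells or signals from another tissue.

This phenotype cannot decide the question. The driver is nominally somatic, but prolonged auxin treatment can make it strongly deplete germline protein, probably through weak TIR1 expression there. An effect within germ cells then looks like a signal from outside. The evidence rests on one target and laboratories report mixed results, so test each protein.

First, image every driver strain with and without auxin, at the experimental dose, duration and stage. Use an independent germline marker to find the gonad's middle plane, and average target fluorescence over about three distal regions. Calculate:

Fraction remaining = (test − background)/(reference − background)

Background comes from untagged animals carrying the driver and marker. The reference is tagged animals without TIR1, because untreated siblings may already be partly depleted.

Next, compare germline depletion using sun-1p::TIR1 with depletion in intestine (ges-1p) or sheath (lim-7p). If germline depletion reproduces the defect, the protein has a germline role. Non-autonomous action requires that somatic depletion cause the defect while germline protein is measurably preserved. Cross-check with germline-restricted and whole-animal RNAi.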